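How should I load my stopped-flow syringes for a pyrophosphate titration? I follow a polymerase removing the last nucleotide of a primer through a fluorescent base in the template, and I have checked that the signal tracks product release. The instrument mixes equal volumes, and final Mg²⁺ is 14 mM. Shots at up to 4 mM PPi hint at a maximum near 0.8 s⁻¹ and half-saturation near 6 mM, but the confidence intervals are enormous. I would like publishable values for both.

**Best answer:** Put PPi and magnesium in different syringes. You need about 12 mM PPi, twice your apparent Kd, and it stays dissolved with Mg²⁺ only to roughly 5 mM. A premixed syringe would precipitate while waiting, and stopping at 5 mM would leave your intervals wide. A fresh mixture stays clear for about 30 seconds, which is longer than your shot needs.

1. Load one syringe with enzyme, DNA and up to 24 mM PPi, without Mg²⁺. Confirm separately that PPi does not bind your enzyme without metal.
2. Load the other with 28 mM Mg²⁺ and 40 µM of the dNTP being removed. The final 20 µM limits further primer shortening. Because it also refills the primer end, verify your signal under these conditions against release of a radiolabeled terminal nucleotide.
3. Plan with k = kmax[PPi]/(Kd,app + [PPi]). Your estimates give half-lives of 1.3–1.7 seconds at 6–12 mM, so record those shots for 10 seconds.
4. Time turbidity in enzyme-free shots, and flush promptly after each run. Several half-lives must fit before scattering rises, or the approach fails. The 30 seconds is approximate, and support comes from just one enzyme, buffer and temperature.
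5. Fit single exponentials, then fit their rates to the hyperbola. Suspect precipitation if traces stall prematurely. If early rates drop at high PPi, repeat with more Mg²⁺ to test for depletion.

Do not rescale the rates by calculated catalytic metal occupancy. They can remain hyperbolic with PPi almost equal to total Mg²⁺, probably because chemistry is much faster than nucleotide release, and scaling can then underpredict the top rate threefold or more. Retest if chemistry limits your enzyme or PPi exceeds total Mg²⁺.

Publish the constants as apparent, since translocation and uncontrolled free Mg²⁺ can both affect them. Intrinsic values require fitting forward and reverse data together, with a translocation step.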